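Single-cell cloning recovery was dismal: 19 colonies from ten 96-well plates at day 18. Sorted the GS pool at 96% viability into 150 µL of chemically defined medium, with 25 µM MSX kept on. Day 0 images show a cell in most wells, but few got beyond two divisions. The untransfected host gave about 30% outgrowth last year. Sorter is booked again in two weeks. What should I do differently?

Drop the MSX during cloning and use a supplemented cloning medium. Your images show that deposition worked, and stalling after two divisions fits lone cells struggling under selection. These are the causes I'd address, likeliest first.

- MSX without glutamine is much harsher on single cells than on a pool. Leave it out, then restore it as established colonies expand. Adding 2 to 4 mM glutamine may help further, though you'll need to screen out poor producers.
- Plain defined medium lacks the factors neighboring cells supply. Add recombinant albumin at about 1 g/L, a commercial CHO cloning supplement, or 20 to 50% filtered conditioned medium from a day 2 or 3 culture without MSX.
- Sorting stress can arrest cells that look viable. Use mid-log cells and a 100 µm or larger nozzle at low pressure, and get the plates back into the incubator promptly.

Use the two weeks for a limiting dilution test at one cell per well, comparing medium with and without MSX and supplement. Include the host in its usual glutamine medium. By day 10 to 12 you should see a winner, and good growth in your original condition would implicate the sorter. In that case, fall back on limiting dilution with day 0 imaging.

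Keep the 19 colonies going meanwhile, since one may be a good producer.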